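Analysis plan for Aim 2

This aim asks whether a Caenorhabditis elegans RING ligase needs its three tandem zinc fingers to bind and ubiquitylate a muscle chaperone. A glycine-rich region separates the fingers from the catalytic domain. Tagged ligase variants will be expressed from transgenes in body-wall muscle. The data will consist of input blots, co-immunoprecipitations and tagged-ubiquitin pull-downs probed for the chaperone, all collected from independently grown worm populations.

The primary comparison will be wild type against a variant lacking all three fingers, cut at the predicted fold boundaries, with the glycine-rich region preserved. Mutants of zinc-coordinating residues will not decide necessity, because unfolded fingers could disable an enzyme that tolerates their absence. The catalytic domain alone will serve only for mapping, since its failure could reflect the missing linker.

Binding and ubiquitylation will be scored separately in lines with comparable ligase expression. Empty-vector and inactive-RING lines will define background ubiquitylation.

We will classify the fingers as dispensable for each activity that the deletion retains. Loss will be recorded as unresolved until it recurs with alternative boundaries in proteins that pass a folding or self-ubiquitylation check. Binding by isolated fingers will count only as sufficiency.

Substitutions at exposed contact residues will be secondary analyses. If any fails while the deletion works, the deletion will govern the conclusion on necessity. Because this ordering rests on limited qualitative evidence, we will report both results together. Conclusions will be restricted to this chaperone at the expression levels tested.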